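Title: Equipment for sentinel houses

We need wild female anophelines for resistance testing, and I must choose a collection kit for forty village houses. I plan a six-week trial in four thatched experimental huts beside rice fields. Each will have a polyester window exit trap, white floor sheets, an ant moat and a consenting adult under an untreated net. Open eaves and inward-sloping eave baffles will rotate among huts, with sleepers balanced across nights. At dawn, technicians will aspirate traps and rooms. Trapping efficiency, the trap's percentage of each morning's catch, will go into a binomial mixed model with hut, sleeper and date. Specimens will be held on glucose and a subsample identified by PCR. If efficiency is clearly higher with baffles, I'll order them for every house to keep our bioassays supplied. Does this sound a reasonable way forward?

Picture a mosquito entering one of these huts. By dawn she is in the window trap, still in the room, or gone through the eaves. We count only the first two outcomes, while our bioassays depend on how many live females we carry home.

Several possible distortions are already handled. Rotation and balanced sleepers separate the baffles from hut position and personal attractiveness. Moats and sheets limit the loss of fallen specimens, and untreated nets avoid insecticide repellency or selective killing before resistance testing. PCR will tell us whether we are catching the intended species.

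The harder problem is the percentage. Baffles are meant to reduce escape, but they may also reduce entry, so they alter the very total we divide by. Findings on reduced entry differ from one lab to another. Suppose, purely for illustration, that open eaves give us a hundred females, forty of them in the trap, while baffles give us forty, with twenty-eight in the trap. Efficiency climbs from forty to seventy percent, yet we have fewer mosquitoes to test. The reverse can happen too, since baffles could double both trap and room catches by preventing escape, leaving efficiency unchanged. We would then reject useful equipment. The binomial model cannot rescue this, because it treats each morning's total as given.

Could the percentage still track supply? It would if totals were similar under both arrangements, but we cannot assume that of a device fitted across the main route in and out. Baffles may well help, and the trial already collects the counts we need to find out.

I am confident that choosing on efficiency risks the wrong purchase, so we should run the trial with one change. Let's make the deciding outcome the number of live, testable female anophelines per hut-night, using a negative binomial model with the same terms and including room catches only if village collections will include them. We order baffles if that yield rises enough to justify their cost.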